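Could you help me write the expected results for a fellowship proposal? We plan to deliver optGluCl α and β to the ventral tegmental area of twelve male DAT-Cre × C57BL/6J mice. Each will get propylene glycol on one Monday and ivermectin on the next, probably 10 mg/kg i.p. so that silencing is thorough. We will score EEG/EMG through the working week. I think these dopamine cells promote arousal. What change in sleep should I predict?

Lower the dose to 5 mg/kg before you predict anything. At 10 mg/kg, ivermectin produces more wakefulness and less NREM and REM sleep in mice like yours without needing GluCl. Your comparison would mix that with silencing, and could obscure an arousal role or even make the cells appear to promote sleep.

With 5 mg/kg given at lights-on, predict less time awake during the dark phase on days two to four, caused by silencing the dopamine neurons. Mice without a working channel should show no detectable change over 48 hours. Do not drop to 2.5 mg/kg, where even mice with both subunits show no detectable sleep response.

Here is the plan I would propose.

1. Add a cohort injected with the β-subunit virus alone. Screen 5 mg/kg in them, with EEG/EMG running from 24 hours before the dose.
2. Keep your two Mondays, vehicle first, for both cohorts. Use the same volume and inject at lights-on each time.
3. Record every animal for four full days after each injection. Your expected phenotype outlasts the 48 hours for which controls are known to look clean.
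4. Read the β-only results before the others. If their night-time waking also falls, the drug may be supplying part or all of your effect. If it rises, the drug may be concealing some. If it holds steady, verify that the confidence intervals rule out a fall as large as the one you are claiming.
5. Take the ivermectin-minus-vehicle change in the α+β cohort and subtract the corresponding change in the β-only cohort. Test it as the group × treatment interaction.

In the proposal, specify 5 mg/kg and predict that dark-phase waking on days two to four will fall in two-subunit mice relative to identically dosed controls.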